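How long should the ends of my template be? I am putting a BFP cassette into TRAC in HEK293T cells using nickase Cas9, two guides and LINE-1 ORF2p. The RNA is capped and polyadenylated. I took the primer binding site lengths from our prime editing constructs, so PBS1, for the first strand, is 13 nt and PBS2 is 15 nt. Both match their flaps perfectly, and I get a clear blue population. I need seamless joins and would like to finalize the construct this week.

Make both about 30 nt. A perfect match does not guarantee where ORF2p begins, because it gravitates to poly(A) and will extend a mismatched flap. It seems to prime on the tail quite often, and those cells turn blue too.

With your current PBS1, I would budget for around 50% clean reads on that side, even if the PBS2 side is nearly flawless. Going to 30 nt may get you to about 80% without hurting insertion. Going to 50 nt is likely to cost efficiency.

These are ballpark values from little data, so check at TRAC. Amplify each junction from independent transfections and calculate its indel-free reads over all its quality-passing reads. Cut gels and set analysis windows generously, or you will miss additions of tens of bases and 40–80 bp deletions.

Then align the top bad alleles to your whole RNA. Extra sequence from between PBS1 and the tail points to mispriming, while stubborn deletions are a reason to try other guides. After any redesign, recheck both ends and run long reads across the cassette.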